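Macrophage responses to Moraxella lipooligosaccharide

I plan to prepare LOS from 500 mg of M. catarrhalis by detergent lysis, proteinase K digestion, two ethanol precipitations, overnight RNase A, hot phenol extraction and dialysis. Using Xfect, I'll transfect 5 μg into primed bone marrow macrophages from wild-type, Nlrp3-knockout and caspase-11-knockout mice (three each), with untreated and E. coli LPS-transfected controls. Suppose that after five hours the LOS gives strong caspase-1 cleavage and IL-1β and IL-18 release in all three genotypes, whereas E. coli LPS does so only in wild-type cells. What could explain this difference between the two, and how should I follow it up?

I'd expect cytosolic lipid A to activate caspase-11, which then drives caspase-1 cleavage and cytokine maturation through NLRP3. The E. coli control behaves that way. The Moraxella preparation needs neither protein, so I wonder what else is in the tube.

Following the purification, I see steps that destroy protein and RNA, but no DNase. Genomic DNA precipitates in ethanol, largely stays in the aqueous phase unless the phenol is acidic, and is retained by dialysis. Roughly, 500 mg of wet cells is 100 mg dry, containing about 3 mg of DNA and a few milligrams of LOS. Even if 90% of the DNA were lost, my 5 μg dose could contain around 0.5 μg. A few hundred nanograms of transfected DNA can strongly activate AIM2 within five hours, and Xfect is designed to deliver DNA. AIM2 recruits ASC and caspase-1 without NLRP3 or caspase-11, which matches the pattern. A near-maximal AIM2 response could also hide genuine caspase-11 activation by the LOS.

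Could residual detergent or phenol be responsible instead? I doubt it, since precipitation and dialysis remove most of them, and membrane damage would generally activate caspase-1 through potassium efflux and NLRP3. It wouldn't readily explain strong cleavage in that knockout.

My leading explanation is therefore contaminating DNA activating AIM2, rather than a distinct pathway for Moraxella LOS. I'd measure DNA with a double-strand-specific dye, treat with DNase I, repurify and confirm its removal. Then I'd compare treated and mock-treated material at equal LOS doses in all three genotypes, with DNA alone, digested and undigested, as a control, adding Aim2-knockout cells if available. I expect digestion to remove the response in the Nlrp3 and caspase-11 knockouts, leaving any true LOS-driven cytokine release in wild-type cells. LDH release should then depend on caspase-11 but not NLRP3.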